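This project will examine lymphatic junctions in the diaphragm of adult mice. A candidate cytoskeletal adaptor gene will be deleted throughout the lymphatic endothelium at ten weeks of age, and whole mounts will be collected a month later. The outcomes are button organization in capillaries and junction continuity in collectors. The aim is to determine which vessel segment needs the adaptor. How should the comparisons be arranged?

We will first compare each segment with its counterpart in induced Cre-positive control littermates. A capillary difference will establish a requirement somewhere in the targeted cells.

Locating that requirement needs a further comparison. In juvenile mouse ear skin, Efnb2 deletion in collectors and blood vessels disorganizes normally spared capillaries, probably through collector damage. For this gene in adult diaphragm, we will treat such spread as a risk to check.

We will therefore add a collector-targeting, capillary-sparing deletion with its own littermate controls, first confirming the driver's pattern with R26-mTmG in diaphragms induced at ten weeks. Tissues will be stained for VE-cadherin and LYVE1. Capillaries will be identified by blind ends as well as staining and scored in matching regions under coded labels, with the mouse as the unit of analysis.

If spared capillaries match controls despite comparable collector damage, we will report no detectable spread and take a pan-lymphatic capillary defect as support for a local role. If they show the defect too, we will report the requirement without assigning it to capillary cells.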